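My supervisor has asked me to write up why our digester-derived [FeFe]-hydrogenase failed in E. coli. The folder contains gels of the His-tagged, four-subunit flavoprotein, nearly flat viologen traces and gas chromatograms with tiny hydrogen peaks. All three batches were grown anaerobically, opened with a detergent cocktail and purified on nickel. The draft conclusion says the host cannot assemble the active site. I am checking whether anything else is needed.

I can't sign that conclusion yet. Three batches sharing one lysis step could simply have suffered the same damage three times. Detergent extraction can deliver respectable bands with almost none of the activity left, and both assays would then fail together.

What I'm missing is a sonicated preparation with protective additives. I'll grow five litres and resuspend in 50 mL of nitrogen-saturated loading buffer supplemented with 1 mM dithiothreitol, 2 mM flavin mononucleotide, lysozyme and DNase I. Flushing everything with argon should handle the oxygen that presumably made detergent attractive.

With the tube in ice water, I'll run the submerged probe at 20%, cycling five seconds on and five off until I've accumulated about twenty minutes of pulses. After a sealed, cold spin, it goes straight onto nickel.

I'll compare hydrogen-dependent benzyl viologen rates per milligram, including the crude extract, and repeat the hydrogen evolution assay. Rescue isn't guaranteed, because support for this is narrow and the mechanism unsettled. I'll also check resin compatibility and compare buffers with and without fresh dithionite. If everything stays inactive, I'll investigate maturation.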